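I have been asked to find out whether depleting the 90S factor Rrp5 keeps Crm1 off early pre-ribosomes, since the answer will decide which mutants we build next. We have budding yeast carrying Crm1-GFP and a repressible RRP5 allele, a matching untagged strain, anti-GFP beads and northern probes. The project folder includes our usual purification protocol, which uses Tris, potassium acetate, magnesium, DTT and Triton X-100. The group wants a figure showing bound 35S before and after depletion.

A pulldown reports only the associations that survive its buffer, and Crm1 can lose every pre-ribosome in our usual one, even nucleolar 35S. Its success with assembly factors is no reassurance. I could get background in both conditions and learn nothing about Rrp5.

So I will bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.2% final NP-40 Alternative. I need the whole recipe, because changing only the detergent may not suffice. I do not need GTP-locked Ran.

1. I will chill each growing culture for five minutes with 0.1 mg/ml cycloheximide.
2. I will break the cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. I will mix 15 A260 units of cleared extract in 250 µl with 500 µl of phosphate buffer containing RNase inhibitor, bringing NP-40 to 0.2% overall.
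4. After two hours at 4°C with 25 µl of anti-GFP beads, I will wash four times.
5. One fifth of the beads will go to a bait blot and the rest to RNA extraction.

Before I interpret depletion, undepleted cells must show 35S, 27S, 20S and 25S above the untagged control. If Crm1 comes down without its known pre-40S and pre-60S cargoes, missing 35S tells me nothing. Pwp2 in the same buffer will check specificity, as it should recover 35S and 23S but not 20S, 27S or 25S. To confirm 90S association, I will purify Pwp2 from the 80–90S fractions of a magnesium-containing gradient and blot for Crm1, with light fractions as the control.

Support for this buffer is limited and qualitative, so I will first try both complete formulations on one split extract. Then I can compare bound 35S, relative to input, across the depletion.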